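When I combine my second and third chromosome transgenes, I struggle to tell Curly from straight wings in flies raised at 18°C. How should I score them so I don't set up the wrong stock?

The simplest fix is to raise the generation you need to score at 25°C, because Curly is weakly expressed at 18°C and can overlap with wild type. The temperature during pupal development is what matters, so move vials before the larvae pupate. Warming adults won't curl their wings. Keep the vials uncrowded too, since crowding also weakens the curl.

For flies you already have, wait until the wings have fully expanded and hardened, holding females apart from males to keep them virgin. Look from the side, next to known CyO and straight-winged flies raised at 18°C. A clear upturn is trustworthy, but a flat wing doesn't prove that CyO is absent, so discard anything ambiguous.

If the cross has to stay cold, for example because a transgene is toxic when warm, use a balancer with a second marker. CyO carrying a GFP or YFP marker can be scored under a fluorescence scope, provided your transgenes don't mask it, and CyO carrying Roi gives rough eyes. You can also arrange the cross so that the alternative to your transgene is a dominant marker such as Sco or If. On the third chromosome, TM6B with Humeral and Tubby, or TM3 with Stubble, keeps you from relying on wings.

As insurance, start three to five independent lines from single males and raise their first generation at 25°C, where you can check that the markers segregate as expected. Confirm both transgenes by PCR or expression before discarding the parents, since mini-white eye color is an unreliable way to distinguish one insertion from two.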